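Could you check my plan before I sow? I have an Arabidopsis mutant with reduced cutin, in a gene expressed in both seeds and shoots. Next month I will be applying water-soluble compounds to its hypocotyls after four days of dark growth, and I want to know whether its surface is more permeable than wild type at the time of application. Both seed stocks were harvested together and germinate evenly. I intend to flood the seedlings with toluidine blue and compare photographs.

Your applications happen on day four, so that is the barrier to test. Dissected embryos become necessary when you attribute leakage to seed development, because seedlings can turn leaky later. Your question does not depend on when it began, so go ahead.

Give stratified seeds of both genotypes six hours of light and four dark days. Flood for one minute with 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween 20, rinse gently, and compare how many hypocotyls stain and how extensively. Your compounds may penetrate differently from this dye.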